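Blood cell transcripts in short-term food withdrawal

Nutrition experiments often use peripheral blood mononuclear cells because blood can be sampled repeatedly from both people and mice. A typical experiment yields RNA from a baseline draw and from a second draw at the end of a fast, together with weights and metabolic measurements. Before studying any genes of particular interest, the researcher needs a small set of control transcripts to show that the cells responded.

The species determines which controls to use. In people, extending an overnight fast to 36 hours raises the PPARα targets PLIN2, CPT1A and SLC25A20. Borrowing that panel for mice fasted for 24 hours is misleading, because Plin2 moves in the opposite direction and neither Cpt1a nor Slc25a20 clearly increases.

For mice, measure the loss of Srebf1, Insig1 and Scd1 expression. Insulin sustains the SREBP-1 lipid synthesis program, so these transcripts diminish when food is withdrawn.

Begin with a fully fed baseline taken at the same time of day as the fasted sample, since hungry controls may already have reduced expression. Express each target Ct relative to the mean reference Ct as ΔCt, then compute 2^(fed ΔCt − fasted ΔCt). Group values under one indicate repression. When this accompanies weight loss, ketosis and reduced glucose and insulin, an unresponsive Cpt1a is no reason to discard samples.

The mouse guidance derives from limited work in young adult C57BL/6 males, and other laboratories report mixed outcomes. Test the panel on a small set of your own animals before depending on it.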